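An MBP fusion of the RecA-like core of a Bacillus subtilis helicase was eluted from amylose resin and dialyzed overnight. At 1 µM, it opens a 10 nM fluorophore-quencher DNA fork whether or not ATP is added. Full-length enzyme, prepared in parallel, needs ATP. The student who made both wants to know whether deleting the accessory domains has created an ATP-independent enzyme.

Measure A260/A280 on both preparations, then redialyze the fusion and retest its ATP requirement. The parallel preparation settles nothing, because a core may keep cellular nucleotide that the complete enzyme loses.

Suppose each subunit carries n adenine nucleotides and has molar extinction coefficient ε at 280 nm, counting MBP. Absorbances add, so the complex contributes 0.6ε + 15,400n at 260 nm and ε + 2,300n at 280 nm. Calling their ratio R and rearranging gives:

n = ε(R − 0.6)/(15,400 − 2,300R).

If ε were 100,000, a ratio of only 0.74 would mean about one nucleotide per subunit. Here that amounts to a hundred per fork.

If this supply drives unwinding, removing it should restore dependence. Change the buffer until R plateaus near 0.6, check the protein by SDS-PAGE, and compare equal concentrations of old and new samples with and without ATP. A loss that ATP reverses supports carryover, whereas persistent activity calls for nuclease and passive melting tests.

This argument is indirect and its generality is unknown. Identifying the absorber takes chromatography or mass spectrometry.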